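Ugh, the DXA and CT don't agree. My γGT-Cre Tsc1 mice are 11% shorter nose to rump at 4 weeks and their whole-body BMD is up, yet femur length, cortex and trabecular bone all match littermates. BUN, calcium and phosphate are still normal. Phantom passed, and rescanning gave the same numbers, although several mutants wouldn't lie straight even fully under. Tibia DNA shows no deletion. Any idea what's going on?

I'd look at the spine, where γGT-Cre can recombine even when long bone tests negative. A short body with normal femurs, plus a curve that persists under anesthesia, suggests a structural vertebral problem. Both machines may be right, since DXA includes the axial skeleton and your CT didn't.

1. Most likely, the Cre is deleting Tsc1 in the spine, though which cells it hits is uncertain. Overactive mTORC1 in vertebrae, their growth plates or the discs can produce dense bone and disordered growth. Tibia can't exclude this, because limb and spine have different embryonic origins.
2. Curvature may be inflating the BMD. A bent or compressed spine puts more mineral into less projected area, and also shortens nose to rump length. This could easily accompany the first cause.
3. Enlarged cystic kidneys could distort posture and the DXA soft tissue baseline, even before BUN rises. Weigh and section them, although they explain a fixed curve poorly. A systemic mineral disorder is unlikely with normal chemistry and femurs.

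Start today by reanalyzing your scans with separate spine and hindlimb regions, excluding the skull, and comparing mineral content and area separately. More mineral in the spine suggests extra bone, while the same mineral in less area suggests geometry.

Then check tails for kinks or curls, and take lateral and dorsoventral radiographs, including mutants that lie straight. MicroCT the spine for vertebral height, wedging, fusions and bone volume fraction. Measure length along the curve to separate bending from true shortening.

Before fixing everything, freeze vertebrae, discs, spinal cord and paraspinal muscle separately for deletion PCR, with kidney as the positive control. Phospho-S6 staining on spine sections will help locate affected cells, and a tdTomato reporter cross is the best fallback if PCR is equivocal. Include Cre-positive mice without floxed alleles to exclude a transgene effect.

If the spine is recombined, you can't attribute this phenotype to the kidney, and I'd move to an inducible tubule driver such as Pax8-rtTA with tetO-Cre. Meanwhile, watch for hindlimb weakness and bladder retention, and tell your vet, as the deformity may progress.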